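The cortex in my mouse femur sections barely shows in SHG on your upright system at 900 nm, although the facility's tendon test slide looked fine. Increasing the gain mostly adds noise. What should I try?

My best bet is too little signal reaching the detector. Tendon is much brighter than bone, so it can look fine on a poorly optimized setup. Try these in order:

1. Check collection. Thin sections emit mostly forward, so use that detector with a focused, fully open high-NA condenser and a filter passing 450 nm.
2. Return the gain to normal, raise power gradually to roughly 20 to 40 mW at the sample, and average four frames. Back off if bright spots develop.
3. Rotate the slide or use circular polarization. If your sections are transverse, try a longitudinal one, since collagen pointing along the beam gives little SHG.
4. Dewax any paraffin sections and coverslip them.

Attached ligament or periosteum makes a handy control. If it is bright beside dim cortex, suspect orientation first.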